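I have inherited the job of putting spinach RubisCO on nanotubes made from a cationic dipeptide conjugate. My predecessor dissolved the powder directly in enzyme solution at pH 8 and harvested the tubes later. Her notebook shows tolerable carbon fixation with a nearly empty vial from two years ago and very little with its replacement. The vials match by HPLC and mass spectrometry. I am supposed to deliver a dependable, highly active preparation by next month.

Most people would reorder the peptide or add more enzyme. Neither addresses what bothers me, which is that her RubisCO sat in concentrated monomer. Such monomers can inhibit it even though it tolerates the finished tubes. The old powder may have formed tubes in storage, which her chemical checks would miss. Aging is unreliable, so I need to build the tubes myself and remove leftover monomer before any enzyme goes in. That could give roughly ten times the active loading.

The mechanism is unsettled and the evidence covers few peptides, so I will begin by assaying RubisCO alone, with just-dissolved peptide, and with isolated tubes at the same peptide concentration. I will also examine both powders by electron microscopy. Positive charge suits RubisCO at pH 8, although it does not guarantee success.

Next I will make 10–20 mM peptide in enzyme-free buffer, sonicate briefly, and leave it at room temperature for three days. Then comes the step I must not skip. I will spin at about 400,000 g for an hour at 4 °C, throw away the supernatant, and take up the tubes in clean buffer. RubisCO can now join them for 16–20 hours at 4 °C before I pellet and resuspend again.

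Holding scaffold near 0.8 mg/mL, I will titrate enzyme toward 1 mg/mL, expecting precipitation above about 2 mg/mL. At low loads I might try 1 mg/mL serum albumin, though its known benefit is on fibers.

My recovery is total pellet activity over matched free-enzyme activity. My active loading is pellet activity / (free-enzyme specific activity × scaffold mass). If recovery is poor and the supernatant lacks both protein and activity, I should suspect inhibition, blocked sites or precipitation. A pellet after five minutes at 8,000 g would suggest the last.

Finally, I will check that activity survives washes with up to 300 mM salt and repeat everything with independent batches.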